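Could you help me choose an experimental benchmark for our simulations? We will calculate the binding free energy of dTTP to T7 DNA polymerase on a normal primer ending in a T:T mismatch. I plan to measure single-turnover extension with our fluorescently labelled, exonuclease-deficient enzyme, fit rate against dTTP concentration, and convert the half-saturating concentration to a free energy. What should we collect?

Collect an independent binding curve too, and call the rate midpoint Km. In your system, Km is over ten times the net Kd (which includes conformational changes) on the dideoxy primer, despite hyperbolic rates and fast nucleotide release. Converting Km would probably make normal-primer binding look severalfold too weak.

Titrate dTTP into the dideoxy complex at equilibrium, matching label, buffer, free Mg2+ and temperature. Start at least fiftyfold below Km, correct for inner filtering, and continue to a plateau. Agreement within about twofold would make Km an approximate net Kd, but expect disagreement.

Don't simply substitute the dideoxy value. That primer probably binds dTTP about threefold more tightly, which explains only part of the gap.

Instead, record stopped-flow fluorescence with the normal primer at 0.05 to 3 mM Mg-dTTP. Check that release outpaces extension, then fit the traces together with product formation, adding steps only when simpler schemes fail. Benchmark against that net Kd, and name the model it depends on.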